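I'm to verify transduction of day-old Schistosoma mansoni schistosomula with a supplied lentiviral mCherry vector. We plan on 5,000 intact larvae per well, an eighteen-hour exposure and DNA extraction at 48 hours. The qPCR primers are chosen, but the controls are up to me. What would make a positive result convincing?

With whole larvae, any chemical control carries a hidden assumption, that the compound accumulates where the enzyme is. When it doesn't, a true signal survives and gets labelled false. Using the customary antiretroviral here could make me throw out transduced worms.

In fact, on the limited evidence available, I should expect treated and untreated schistosomula to read about the same despite integration. They may shut the drugs out or expel them, but nobody knows. Failure to activate AZT can't be the whole story, since nevirapine needs no activation and also leaves the signal standing.

So my negative control will be a matched dose of DNase-treated vector, kept at 65°C for two hours. Its early and late cDNA should be close to background. Then I'll sequence vector–genome junctions, requiring at least 30 unique host bases at mapping quality 30, and list separately those where the vector's terminal CA directly meets worm DNA.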